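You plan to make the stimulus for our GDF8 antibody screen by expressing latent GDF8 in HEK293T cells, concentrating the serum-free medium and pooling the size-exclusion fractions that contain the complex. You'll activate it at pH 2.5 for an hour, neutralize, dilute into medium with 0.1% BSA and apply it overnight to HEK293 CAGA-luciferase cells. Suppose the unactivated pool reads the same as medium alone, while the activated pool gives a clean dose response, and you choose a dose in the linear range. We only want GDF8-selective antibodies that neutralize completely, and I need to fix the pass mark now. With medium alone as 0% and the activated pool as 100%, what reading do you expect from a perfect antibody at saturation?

The CAGA reporter responds to activated SMAD3 and SMAD4, whichever ligand started the signal. GDF8, GDF11, activins and TGF-beta can all drive it. A perfect selective antibody removes only the GDF8 share, so I need to work out what else could be in this pool.

Serum-free collection largely removes serum ligands. Activin secreted by the producer cells should already be active, so the silent unactivated pool argues against it. Salt from neutralization is unlikely to give a clean CAGA response after dilution, and BSA is also present with the unactivated sample. Endogenous GDF11 should be scarce beside overexpressed GDF8.

However, the unactivated control says nothing about another latent ligand that acid releases. HEK293T cells can secrete their own latent TGF-beta1, and an hour at pH 2.5 should activate it efficiently. Its small latent complex is roughly 100 kDa, close enough to latent GDF8 that size exclusion probably won't separate them, although the larger LTBP-bound form should elute earlier. Concentrating the medium enriches both. This contaminant would be silent before acid and give a smooth dose response afterward, just as described.

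Overexpression should make GDF8 dominant by mass, but TGF-beta works at low picomolar concentrations, whereas GDF8 generally needs considerably more. Incomplete furin processing could further reduce the usable GDF8. A trace contaminant could therefore supply a substantial part of the light, and choosing a linear dose doesn't remove it.

I expect a perfect antibody to plateau clearly above zero, with about 30% as my rough guess. I'm moderately confident of a residual and very unsure of its size, so I wouldn't use that number as the cutoff. I would fix the pass mark now as reaching, within assay error, the floor given by saturating follistatin on the same activated pool, since it blocks GDF8 and spares TGF-beta. My one check would be that adding a TGF-beta neutralizing antibody takes that floor to medium alone. A cutoff near 0% risks rejecting exactly the antibodies you want.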